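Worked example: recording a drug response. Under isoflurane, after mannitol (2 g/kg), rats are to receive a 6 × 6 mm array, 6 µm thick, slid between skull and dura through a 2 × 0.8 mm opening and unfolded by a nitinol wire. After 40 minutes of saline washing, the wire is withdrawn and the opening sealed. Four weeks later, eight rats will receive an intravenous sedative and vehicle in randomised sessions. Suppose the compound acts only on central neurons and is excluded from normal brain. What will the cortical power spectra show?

A compound that acts only on central neurons but cannot reach them should leave the cortical spectra unchanged. The result could differ if implantation had left the blood–brain barrier leaky, letting the drug into the very cortex being recorded.

That would require a substantial leak still present at four weeks. The array lies outside the dura, so neither it nor the wire penetrates the cortex, and mannitol shrinks the brain to make room during insertion. Any vessels torn are most likely to be dural ones, which lie outside the barrier anyway. A leak from mild surgical bruising would normally close within days to a couple of weeks, and any osmotic effect of mannitol would end much sooner. The wire is removed, and a flexible film only 6 µm thick exerts very little continuing pressure.

The barrier should therefore be intact at testing. Across the eight rats, drug and vehicle sessions should give essentially the same spectra, with ordinary sleep–wake variation but no drug-induced slowing or shift in band power.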